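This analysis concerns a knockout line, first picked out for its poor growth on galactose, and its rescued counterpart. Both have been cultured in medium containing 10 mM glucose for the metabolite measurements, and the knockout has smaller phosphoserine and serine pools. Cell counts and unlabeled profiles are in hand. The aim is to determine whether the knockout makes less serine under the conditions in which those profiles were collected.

We will use ordinary tracing, replacing the medium's glucose with [U-¹³C₆]glucose at the same concentration and sampling a time course. Tracer choice becomes difficult when a defect must be studied in galactose, whose usual nutrients label 3-phosphoglycerate poorly. That situation calls for a glucose spike lasting only minutes. Here the serine deficit is present in glucose, so the growth sugar is already an effective tracer and longer exposure will not erase the phenotype. We will compare natural-abundance-corrected M+3 fractions of phosphoserine and serine, after confirming similar 3-phosphoglycerate labeling in both lines.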